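In human colon cancer cells, Ago2 loss blocks the toxicity of transfected seed-acting siRNAs while vector-expressed shRNAs stay toxic. It is therefore unsafe to remove Ago2, confirm that a transfected siRNA stops working, and call an expressed transcript's remaining phenotype independent of RNA interference (RNAi).

Before interpreting a failed rescue, run a seed-acting control expressed the same way as your transcript. For a lentiviral transcript that reduces viability, start with these conditions:

1. Reverse-transfect 150,000 cells per well of a 24-well plate with 25 nM Ago2 or control siRNA pool.
2. After 48 hours, transduce in 8 µg/ml polybrene. Give separate wells transcript or empty-vector virus (50% by volume), or a seed-acting shRNA such as shL3 or a scrambled shRNA (MOI 3).
3. Starting 48–72 hours after transduction, select with 2 µg/ml puromycin for 48 hours and reseed in quadruplicate.
4. In parallel, reverse-transfect knockdown and control cells with 10 nM seed-acting or non-targeting siRNA.
5. Confirm knockdown by western blot 96 hours after the first transfection.
6. Image confluency every 4–6 hours, and measure ATP 96 hours after step 4 for siRNAs or 120 hours after reseeding for vectors.

Read the shRNA control first. If it stays toxic, failure to rescue your transcript neither excludes nor proves RNAi.

Humans have four Argonautes, and seed-based repression does not need Ago2's slicing activity. One possible explanation for the mismatch is that sustained or high expression lets shRNAs use the other three. Alternatively, guide sequence or potency may be responsible, or the shRNAs may have additional non-RNAi toxicity. Whichever is right, the control guards against excluding RNAi prematurely.

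Results differ between labs, so check in your own cells by delivering one guide as both siRNA and shRNA, alongside seed mutants, with and without Ago2. If the shRNA keeps seed-dependent activity, Ago2 loss cannot exclude RNAi there, even if the siRNA stops working.

The mismatch occurs in HCT116 derivatives with lentiviral shRNAs and toxicity readouts. Elsewhere, treat it as possible but not certain. Matching delivery does not guarantee a representative control, because identically delivered shRNAs can differ in Argonaute dependence. A successful rescue remains informative: Ago2 knockdown reduces the toxicity of expressed CD95L in breast and ovarian cancer cells.

By default, include the expressed control, and count a failed rescue as evidence against RNAi only alongside a rescue of that control.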